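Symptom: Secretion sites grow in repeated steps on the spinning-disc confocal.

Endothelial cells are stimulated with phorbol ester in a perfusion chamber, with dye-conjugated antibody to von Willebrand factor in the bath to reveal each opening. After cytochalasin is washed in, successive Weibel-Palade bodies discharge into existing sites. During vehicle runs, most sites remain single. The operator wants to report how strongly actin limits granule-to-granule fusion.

Attributing these events to actin loss alone overlooks the bath antibody. Cytochalasin by itself keeps granules open for minutes, yet sites stay separate. Adding antibody traps cargo and promotes cumulative fusion, probably by stalling clathrin-mediated retrieval. Normal vehicle runs cannot exclude this interaction.

**Remedy:** Express fluorescent von Willebrand factor and record drug and vehicle runs, each with and without antibody. Estimate the drug's effect from the cumulative fraction in antibody-free runs. Because emptied granules disappear and cause undercounting, confirm by serial-section electron microscopy, labelling only after fixation.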